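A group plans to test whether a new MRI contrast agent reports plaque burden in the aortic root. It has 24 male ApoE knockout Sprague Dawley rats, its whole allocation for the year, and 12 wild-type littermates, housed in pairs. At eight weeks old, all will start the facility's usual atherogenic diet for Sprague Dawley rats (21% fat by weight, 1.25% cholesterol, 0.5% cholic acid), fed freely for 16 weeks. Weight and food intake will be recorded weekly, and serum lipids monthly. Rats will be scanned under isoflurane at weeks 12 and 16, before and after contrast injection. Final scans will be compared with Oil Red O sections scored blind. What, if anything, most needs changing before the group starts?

The group needs knockouts that reach week 16 alive, fit for anaesthesia and carrying measurable plaque. All 24 start together and cannot be replaced this year, so I care most about anything that could harm them all at once.

The imaging design looks reasonable. Precontrast scans give each rat its own baseline, four weeks should allow a typical agent to clear, and blinded Oil Red O sections suit lipid-rich lesions. Root motion is manageable with routine gating. Pair housing blurs individual food intake and using only males limits generality, but neither undermines the comparison of signal with histology.

The diet gives me more pause, because it is usual for ordinary Sprague Dawley rats. They resist high cholesterol, and cholic acid helps overcome that by increasing absorption and suppressing conversion to bile acids. Without ApoE, the rats also clear remnant lipoproteins poorly. Combining those effects with 1.25% cholesterol could produce extreme hyperlipidaemia, liver and kidney injury, and deaths or humane removals before the first scan, although results differ between labs on how well knockout rats tolerate such diets. Tolerance in normal rats offers little reassurance. Weekly weights and monthly lipids might reveal trouble, but only once every knockout had been exposed.

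The opposite risk is too little plaque, since rats develop lesions slowly even without ApoE. That makes a harsh diet tempting. However, slow lesions can be given more time, whereas dead animals cannot be recovered.

I would therefore change the diet to a Western formula without cholic acid, containing about 0.2% cholesterol, and start four knockouts ahead while the rest stay on chow. In those four I would check tolerance through fortnightly clinical and blood assessments, and confirm root plaque at week 16 before fixing the main cohort's scan dates, accepting its older starting age. I am fairly confident that the untested diet is the largest avoidable risk, although serious illness is my expectation from the physiology, and I am less sure that sixteen weeks will suffice.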